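Stromal cells from rat fat can stain for O4, a marker of the brain's myelin-forming lineage, after receiving just the factor Sox10. They haven't fully converted, so anyone who ranks reprogramming recipes by O4 gives credit to incomplete ones.

In cancer patients' blood, CD45 is used to recognise and reject white cells. Certain tumor cells display it too, probably borrowed from white-cell vesicles, and get rejected with them. The biology differs, but each marker covers more kinds of object than its user believes.

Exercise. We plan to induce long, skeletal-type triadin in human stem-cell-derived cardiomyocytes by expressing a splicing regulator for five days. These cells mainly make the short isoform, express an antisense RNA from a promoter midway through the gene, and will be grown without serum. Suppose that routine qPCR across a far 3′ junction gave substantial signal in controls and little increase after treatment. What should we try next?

Solution. The junction is deemed unique merely because the short isoform lacks it. When an overlooked population shares an identifier, the measurement pools it with the intended one. The junction is our O4, and the incompletely converted cell would be an RNA with the long isoform's end but not its beginning. We are keeping what is marked, unlike the CD45 user, so we would count too much.

Mouse heart has just such an RNA. The antisense promoter inside Trdn also initiates a sense transcript, whose unannotated first exon is spliced to the remaining 3′ exons. If these human cells do likewise, which needs testing, that background could make an effective regulator seem weak.

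Before raising the dose, reassay the same cDNA with a forward primer upstream of the internal promoter, crossing a splice junction absent from the short isoform. Sequencing the old amplicon won't help, since either RNA would give the same sequence. Calibrate both assays to human skeletal muscle. If the suspicion is right, controls should read much lower with the new pair, and any real induction should look larger. Then seek the new first exon by 5′ RACE.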